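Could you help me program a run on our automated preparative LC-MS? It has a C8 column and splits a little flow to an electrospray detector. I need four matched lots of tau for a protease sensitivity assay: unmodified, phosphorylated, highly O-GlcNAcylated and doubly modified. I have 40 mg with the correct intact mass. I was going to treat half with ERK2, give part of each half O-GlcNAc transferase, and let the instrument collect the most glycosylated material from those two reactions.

Running the reactions and then purifying each lot is the standard layout, but it would leave your two glycosylated lots mismatched. C8 will enrich the phosphate-free lot, while the phosphorylated one should stay near its crude sugar content. Overlapping phosphoforms are the likely reason, and a mass detector cannot separate molecules that elute together.

Make one shared glycosylated stock instead.

1. Reserve 10 mg for the sugar-free lots and glycosylate the other 30 mg for three days.
2. Heat, clarify and collect narrow time slices. Rank them by deconvoluted mass, allowing 203 Da per sugar.
3. Remove solvent and acid from the weak slices, reglycosylate them and rerun. Combine the best slices from both passes, expecting roughly 10 mg.
4. Desalt and halve both stocks. Treat one half of each at 100 µM with activated ERK2 and Mg-ATP at 37°C for five hours.
5. Heat, clarify and desalt all four lots without further selection.

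Verify enrichment on your instrument with a small injection first. Total phosphate should match closely between the kinase-treated lots, although sites beside a sugar may differ.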